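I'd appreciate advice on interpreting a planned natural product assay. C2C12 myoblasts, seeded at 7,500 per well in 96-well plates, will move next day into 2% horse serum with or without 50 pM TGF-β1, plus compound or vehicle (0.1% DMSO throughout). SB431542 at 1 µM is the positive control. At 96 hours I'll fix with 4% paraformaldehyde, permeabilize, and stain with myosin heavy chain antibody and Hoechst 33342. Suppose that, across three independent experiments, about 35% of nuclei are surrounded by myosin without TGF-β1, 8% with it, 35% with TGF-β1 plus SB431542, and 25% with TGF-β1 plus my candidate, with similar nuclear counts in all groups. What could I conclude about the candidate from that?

TGF-β1 lowers the differentiation index from 35% to 8%, a drop of 27 percentage points, and SB431542 restores it fully, so the assay can detect a rescue. Your candidate recovers 17 of those 27 points. Similar nuclear counts argue against cell loss or altered density as the explanation.

Could four days in DMSO contribute? C2C12 cells generally tolerate 0.1% well, and every group receives the same amount, so it cannot account for the gap between 8% and 25%. The vehicle wells also reach 35%, showing that the cells differentiate well in it.

Myosin staining reports the outcome of differentiation, so it leaves open whether the candidate acts on TGF-β signalling itself or promotes myogenesis by another route. Your candidate wells without TGF-β1 will help with that distinction.

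Provided the three experiments agree, you can conclude that the candidate partly counteracts the inhibition of myogenic differentiation by TGF-β1, restoring about 63% of the lost response at this concentration without an evident effect on cell number.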